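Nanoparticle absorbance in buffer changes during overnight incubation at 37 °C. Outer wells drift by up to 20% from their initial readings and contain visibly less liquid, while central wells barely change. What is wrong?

The outer wells are evaporating, which is the classic plate edge effect. Water loss concentrates the particles and salts, changes the meniscus and can trigger aggregation. In a vertical reading, higher concentration and shorter path length largely cancel, so a 20% drift suggests that those secondary effects matter too.

For the next plate:

- Use a firmly pressed adhesive or heat seal, paying attention to the corners. A loose lid or breathable film still lets water escape.
- Fill the perimeter with water or buffer, about 200 to 300 µL per well in a 96-well plate, and keep samples and blanks in the inner 60.
- Incubate in a humidified incubator or a closed box with wet paper towels, using about 200 µL per sample.
- Spin down condensation briefly and gently before unsealing, then mix and take both readings at the same temperature.

To check the fix, weigh the sealed plate before and after incubation, aiming to lose no more than 1 to 2% of the liquid. If you can't control the loss, incubate in capped tubes and transfer to a plate just for reading.

Your central wells are probably usable. Repeat the outer ones, since topping them up won't undo aggregation.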